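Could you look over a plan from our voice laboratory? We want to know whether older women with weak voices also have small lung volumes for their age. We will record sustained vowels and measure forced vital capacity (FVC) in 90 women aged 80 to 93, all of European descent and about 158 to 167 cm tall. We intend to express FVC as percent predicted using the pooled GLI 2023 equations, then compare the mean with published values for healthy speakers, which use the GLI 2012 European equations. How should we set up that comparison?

First calculate each woman's predicted FVC under both references, using her age and height, so that you can put the two samples on one scale. In women of average height, GLI 2023 predicts a larger FVC than every GLI 2012 ancestry group, including European, after about age 78. The crossover comes earlier in taller women. Beyond it, the same breath earns a lower percent predicted, so your planned comparison would count a change of equation as a lung deficit.

The gap widens with age because predicted relative annual decline in late life is about a quarter to a third slower under GLI 2023. Tabulate the predicted volumes and their annual percentage change, then convert each result:

new percent predicted = old percent predicted × old prediction / new prediction.

Use GLI 2012 European values for the comparison with the published speakers. For your own analysis of voice strength, report GLI 2023 alongside GLI 2012 Other, the average of the four groups, which keeps the 2012 age trajectory without requiring an ancestry assignment.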